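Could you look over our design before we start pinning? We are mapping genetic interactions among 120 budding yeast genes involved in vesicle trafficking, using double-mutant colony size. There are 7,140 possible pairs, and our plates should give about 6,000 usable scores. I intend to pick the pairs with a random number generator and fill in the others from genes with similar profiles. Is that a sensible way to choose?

Work out your coverage first: 6,000 of 7,140 is 84%, so go ahead with random pairs. When half or more go unmeasured, genes can share too few partners to reveal their similarity, and crossing a random panel against everything may impute better. Shared partners average roughly the gene count times coverage squared, which for you is 120 × 0.84², or 85, most of each profile. Evidence on these designs is mixed, so withhold a few hundred scores from every calculation and check how well their predictions correlate with them.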